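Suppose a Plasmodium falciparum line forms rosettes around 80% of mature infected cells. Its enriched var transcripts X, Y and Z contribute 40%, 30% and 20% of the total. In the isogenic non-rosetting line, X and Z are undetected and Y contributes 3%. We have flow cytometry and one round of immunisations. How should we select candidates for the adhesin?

The control column invites a yes-or-no sorting before any activity is measured. Such sorting errs against true cases that lack the defining sign, making the survivors look more convincing than they are. Mammary cultures offer an example: wells without visible organoids can contain productive cells, revealed only by replating.

Here Y would go unexamined. If it mediates rosetting, the only immunisation round would be spent on bystanders. Staining would not necessarily warn us. A variant exclusive to the rosetting line can be detected on nearly every mature infected cell yet be a passenger, probably displayed alongside the adhesin, although few lines document this.

Therefore make NTS-DBLα from X, Y and Z in the first round. Compare erythrocyte binding at 100 µg/ml with known rosetting and non-rosetting domains. Immunise with all three separately, then test each IgG at 0.1–100 µg/ml for an hour at 37°C. Assign the adhesin where rosette disruption, binding and surface staining coincide.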